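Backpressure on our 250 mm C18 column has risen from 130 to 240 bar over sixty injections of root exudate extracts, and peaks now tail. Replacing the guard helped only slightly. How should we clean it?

The likeliest cause is exudate material adsorbed at the column head, along with a partly blocked inlet frit. First replace the column and guard with a union. If pressure stays high, the blockage is in the instrument.

Otherwise, wash to waste with the guard and detector disconnected, reversing the column if the manufacturer allows. For a 4.6 mm bore, use 0.5 mL/min and about 40 mL per step:

1. Flush out salts with 95:5 water/acetonitrile without buffer, ideally at 40 °C.
2. Ramp to 100% acetonitrile to remove phenolics.
3. Switch to isopropanol for lipids, slowing the flow if pressure climbs.
4. Return through acetonitrile and unbuffered starting solvent, restore the normal direction and equilibrate in mobile phase.
5. Run a standard and compare pressure, tailing and plate count with an early run.

If pressure remains high, try a few water/acetonitrile gradients with 0.1% TFA to shift protein, then change the frit if it is replaceable. Tailing that persists at normal pressure suggests a void or permanent fouling, so remake the inlet fitting and replace the column if that fails.

For future runs, spin and filter extracts at 0.2 µm after diluting into starting mobile phase, so that precipitates get caught. Add SPE cleanup if your analytes recover well, and finish each run with a high-organic wash.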